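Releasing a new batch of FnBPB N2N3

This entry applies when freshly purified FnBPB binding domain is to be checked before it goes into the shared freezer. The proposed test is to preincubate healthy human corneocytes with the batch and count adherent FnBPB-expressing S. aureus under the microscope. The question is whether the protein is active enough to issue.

1. Do not make inhibition the sole pass criterion. At 6 µM, FnBPB N2N3 produces no detectable fall in adherence to healthy corneocytes with at least one ClfB-deficient strain expressing FnBPB from a multicopy plasmid. Clumping has been reported as well. The cause is unsettled, so unchanged counts do not diagnose a bad batch.

2. Prepare ClfB N2N3 as a second blocker. It shares the ligand loricrin with FnBPB and does reduce adherence in that system, so it shows whether today's assay can detect a block. Prepare ClfA N2N3 as the nonbinding control.

3. Choose bacteria without ClfB or other redundant adhesins. Otherwise, inhibition might only mean that ClfB itself was blocked. Run an adhesin-negative strain in parallel to show background.

4. Cut one donor's tape strip into quarters, so that donor differences cannot mimic treatment effects. Leave one untreated. Give each of the others 100 µL of one domain at 6 µM for 40 minutes at room temperature.

5. Wash with 1 mL of PBS to remove free protein, then dry for five minutes.

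6. Add 100 µL of exponential-phase bacteria, adjusted to OD600 1.0 in PBS so that every piece receives the same load. Incubate for one hour at 37 °C and rinse off unattached cells.

7. Count coded samples to avoid bias, recording totals and clumps. Clumps do not prove that the protein bridges bacteria to skin, and must not be scored as activity.

8. Compare each treatment with the untreated quarter. If ClfA alters counts, or neither blocker inhibits, troubleshoot the assay. If the batch lowers counts without clumps and ClfA does nothing, release it as a blocker.

9. If only ClfB gives a clean reduction, enter the batch result as inconclusive. Send the batch for a direct ligand-binding test, and issue ClfB N2N3 for corneocyte blocking.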